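How do you know that your negative sample is negative? Proteins made in E. coli are often taken to be free of phosphate, yet they can arrive already phosphorylated, probably by bacterial enzymes. An antibody detects that phosphate just as readily, and the kinase under test gets credit for it.

Wheat geneticists locate DNA markers using lines that have lost part of a chromosome. One standard line, 1AL6, retains some markers from its supposedly missing segment, possibly on another chromosome, so those markers get mapped to the wrong place. In both cases, the starting material supplies something presumed absent.

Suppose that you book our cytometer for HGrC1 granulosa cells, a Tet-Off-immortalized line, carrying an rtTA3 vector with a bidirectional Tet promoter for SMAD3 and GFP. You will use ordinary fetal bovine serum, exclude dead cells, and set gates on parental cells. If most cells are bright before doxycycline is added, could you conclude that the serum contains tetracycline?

That inference counts on the host contributing nothing, and when a stock does contribute, its activity is readily assigned to something added later. Your untreated cells correspond to the supposedly bare protein or the supposedly empty stretch of wheat genome. What they already contain is tTA, the activator installed during immortalization. Blaming the serum could cost you weeks of testing new lots.

In HGrC1, tTA drives a Tet-responsive promoter without any doxycycline, regardless of the vector's rtTA3. Expect bright cells from the outset and probably little gain with the drug. Tetracycline-free serum won't help, because it leaves tTA fully active. We recommend giving parental cells a Tet-responsive reporter with no rtTA, which should give a strong signal that falls with doxycycline. Use parental cells for any tTA PCR too, since rtTA is closely related. If you need cells that start dark, move to cumate control or a host without tTA.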